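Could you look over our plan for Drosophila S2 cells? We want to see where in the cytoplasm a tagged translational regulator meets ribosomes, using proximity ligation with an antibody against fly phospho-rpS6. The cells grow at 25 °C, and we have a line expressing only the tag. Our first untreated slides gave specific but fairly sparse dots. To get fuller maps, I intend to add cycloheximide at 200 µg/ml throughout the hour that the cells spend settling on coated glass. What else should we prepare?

Let the cells settle without the drug. An hour at that concentration could make your maps emptier. Stalling a ribosome does not oblige a regulator to stay with it, and harsh treatment can bring on eIF2α phosphorylation, a sign that initiation has shut down. Emetine can do the same despite being irreversible. Even a successful stabilizing treatment should give you only about the signal you already see.

1. Settle the cells, then give one set cycloheximide at 100 µg/ml for 15 minutes and fix immediately. Mammalian cells get this pulse at 37 °C, but keep yours at 25 °C to avoid heat shock.
2. Give a second set vehicle alone. This is the reference for both dot number and dot position.
3. Give a third set your proposed hour at 200 µg/ml, and a fourth set puromycin, which takes translating ribosomes apart. Both should have clearly fewer dots if the association needs ongoing translation.
4. Blot matching cultures for phosphorylated and total eIF2α, the regulator, and phosphorylated and total rpS6. Changes in either antibody's target can alter counts, although extra phospho-rpS6 will not bring back a partner that has left.
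5. Using mean dots per cell, calculate retention as (treated − tag-only)/(vehicle − tag-only).
6. Use the short pulse for mapping only if retention is close to one and eIF2α phosphorylation matches vehicle. If either check fails, try less time, less drug or fixation alone.
7. Run sucrose gradients to confirm that the regulator travels with polysomes after the short pulse and moves out of those fractions after puromycin.

This guidance rests on a single protein in human cells, so your controls must decide whether it carries over to flies. If the validated condition still gives sparse dots, build up the maps by imaging more cells.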